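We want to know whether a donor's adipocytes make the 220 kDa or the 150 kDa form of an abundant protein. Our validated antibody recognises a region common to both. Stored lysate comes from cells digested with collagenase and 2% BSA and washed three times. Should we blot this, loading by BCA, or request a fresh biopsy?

One might fear that the antibody would miss one form, but their shared epitope settles that.

The load is set by a pooled signal, which overstates the wanted component whenever others contribute. Voltage imaging suffers similarly when fluorescence from inside a cell is counted as coming from its surface. Here BSA survives washing and is counted as cellular protein, so the lane may well be underloaded. To mislead us, however, it needs a conclusion that rests on amount, or on a band near 60–65 kDa, where albumin can bind antibodies.

Our answer rests on position, far above that region, and a weaker 220 kDa band still runs at 220 kDa. Use the stored lysate, run a low-percentage gel and read the size against high-range markers.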